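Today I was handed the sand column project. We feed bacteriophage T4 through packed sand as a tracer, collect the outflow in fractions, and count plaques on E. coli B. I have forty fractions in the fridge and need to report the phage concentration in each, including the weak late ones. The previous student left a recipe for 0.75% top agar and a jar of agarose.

I need good recovery, and that recipe could read severalfold low, making weak fractions look empty. Would dilute agarose help? Its stronger gel probably holds phage back, and compared with equally dilute agar I could lose counts and half the plaque width or more. I'll start with plain agar at 0.3%. I can't assume the size of the effect for T4, so I'll first titer one strong fraction in 0.2%, 0.3% and 0.5%. Once I see where softening stops adding plaques, I'll pick a reliably setting overlay there for all forty.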